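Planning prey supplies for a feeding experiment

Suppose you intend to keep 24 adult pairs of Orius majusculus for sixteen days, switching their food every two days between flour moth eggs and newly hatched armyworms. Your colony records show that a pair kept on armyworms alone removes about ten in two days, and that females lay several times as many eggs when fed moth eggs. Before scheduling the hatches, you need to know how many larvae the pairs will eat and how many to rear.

Most people would take ten larvae per period and subtract a little, expecting hunger to return within a day. That can overestimate consumption two- to threefold. The colony figure describes chronically underfed bugs, whereas bugs fresh from moth eggs largely wait out a two-day gap, apparently on reserves.

Estimate consumption per larval period as r × B, where B is consumption on larvae alone and r starts near 0.3. Each pair should eat about three larvae per period, or twelve over four larval periods. That is 15% of the eighty expected under exclusive feeding.

Rear for the number offered, which must be a surplus. Offering fifteen each time requires 15 × 4 × 24 = 1,440 larvae, plus those for controls.

The starting ratio rests on one predator and food combination, so pilot several cycles. Include each food alone, no prey, and eggs alternating with no prey. Offer equal larval numbers, start half the alternating pairs on each food, and record surviving larvae and predator deaths at every change. Correct losses using predator-free dishes.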